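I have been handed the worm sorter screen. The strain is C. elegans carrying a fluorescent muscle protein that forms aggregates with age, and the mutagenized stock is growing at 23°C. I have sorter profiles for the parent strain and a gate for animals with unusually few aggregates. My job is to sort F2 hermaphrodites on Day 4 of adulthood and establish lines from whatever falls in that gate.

Sorted worms will be almost out of sperm, so I need Day 1 males waiting. Mating alone may still leave me short of larvae, and briefly giving FUdR beforehand can improve late fertility. I will use 25 µM between hours 48 and 72 after egg preparation, rinse the animals onto drug-free food, sort at hour 144 and add the males. I must not leave them on the drug as in a normal aging assay. The effect is not well established, so I will first check mated broods and aggregation in pulsed and untreated parents.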